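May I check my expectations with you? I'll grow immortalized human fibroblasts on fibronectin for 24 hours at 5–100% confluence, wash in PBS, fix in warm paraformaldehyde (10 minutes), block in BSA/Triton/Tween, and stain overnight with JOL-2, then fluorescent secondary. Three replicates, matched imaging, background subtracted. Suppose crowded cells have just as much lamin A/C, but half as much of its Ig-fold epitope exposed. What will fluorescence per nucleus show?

I start from what the stain counts. JOL-2 binds an epitope in the Ig-fold region, and the secondary reports bound JOL-2, so fluorescence follows the accessible sites. Lamin with a hidden epitope contributes essentially nothing, however much of it is present.

I do wonder whether processing could erase the difference. If the epitope were masked by a loosely bound partner, detergent might remove it, or an overnight incubation might let antibody capture sites that open only briefly. But paraformaldehyde comes before detergent and should largely hold the lamina and its contacts in place. Triton and Tween are non-denaturing, and there is no heat retrieval or SDS step. Most hidden sites would have to reopen to flatten the result, which seems unlikely. Saturating antibody wouldn't do it either, since filling half as many sites still gives half the signal.

Then I consider how the signal is summarised. Crowded cells often have smaller, taller nuclei, which concentrate the same fluorescence into less projected area. If area fell by a quarter, for example, half the total signal would appear as about two thirds of the mean intensity in a summed image. Area would have to halve to hide the effect completely, which is more than I would expect here. Integrating over the whole nucleus avoids the issue.

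So I expect crowded nuclei to be clearly dimmer, with roughly half the background-subtracted integrated fluorescence of sparse ones, provided the detector is not saturated. Intermediate densities should fall between them if masking develops gradually. The images alone would look just like a loss of lamin A/C, so I would use an immunoblot or an antibody to another region to show that the amount of protein is unchanged.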